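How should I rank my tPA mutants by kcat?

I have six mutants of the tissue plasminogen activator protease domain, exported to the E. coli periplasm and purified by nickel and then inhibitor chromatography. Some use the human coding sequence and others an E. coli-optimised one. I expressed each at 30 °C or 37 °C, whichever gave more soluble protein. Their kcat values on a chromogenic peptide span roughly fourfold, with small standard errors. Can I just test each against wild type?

The usual approach is to maximise each yield, trust the inhibitor column to equalise quality, and compare Vmax divided by protein concentration. Its flaw is that a partly impaired protease may still bind the column and be counted as enzyme. Gene version and expression temperature can change apparent kcat by as much as your whole range, with no mutation at all.

Your first three steps matter most.

1. Pick one coding sequence for wild type and all six mutants. Reclone any that differ beyond the intended codons.
2. Purify wild type from both temperatures and keep the one giving the best activity per milligram. The human sequence at 30 °C is a sensible first try, but no combination always wins.
3. Hold that temperature, strain, induction and column procedure fixed. Make up for low yields with culture volume.
4. Grow and purify each protein several times. Those replicates supply the error for your test, whereas your present standard errors only describe the curves.
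5. Titrate active sites if you can. Take kcat as Vmax/[active sites], and list [active sites]/[total enzyme] beside it.
6. Look for a downturn at high substrate, and if there is one, fit v = Vmax/(1 + Km/[S] + [S]/Ki). With Km close to Ki or your highest concentration, kcat and Km are hard to separate, so rank mainly by kcat/Km.
7. For any mutant you plan to highlight, express it again with wild type under a second condition and see whether their ratio survives.

Meanwhile, call your numbers apparent and disclose that mutations and production conditions are confounded. Don't try to divide out a "temperature effect", since its direction can vary between variants. The evidence is thin, resting on enterokinase alone with misfolding unproven, but replicate wild-type batches from both genes at both temperatures would show how sensitive your protease is.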